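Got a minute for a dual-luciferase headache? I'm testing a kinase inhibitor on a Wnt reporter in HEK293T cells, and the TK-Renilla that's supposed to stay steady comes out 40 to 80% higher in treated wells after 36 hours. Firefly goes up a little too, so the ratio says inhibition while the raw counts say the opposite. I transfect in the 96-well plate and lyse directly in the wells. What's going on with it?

Most likely the inhibitor is raising Renilla independently of Wnt, through TK promoter activity or enzyme stabilization, or leaving more cells per well by 36 hours. Don't call it inhibition yet.

Run a dose series with TOPFlash and FOPFlash, and count cells in parallel wells. If Renilla tracks cell number, the ratio may be valid. If Renilla and FOPFlash both rise per cell, expression is generally increased, while Renilla rising alone makes it a bad normalizer. Real inhibition should lower TOPFlash relative to FOPFlash. Also spike inhibitor into untreated lysate, since luciferase inhibitors can stabilize the enzyme in cells.

Next time, transfect in bulk and split into wells so you depend less on Renilla, and treat for 8 to 16 hours. AXIN2 qPCR gives you a luciferase-independent check.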